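A mass spectrometrist would naturally assume that a label which leaves phosphates untouched won't affect phosphopeptide capture. Yet peptides bearing tandem mass tags can escape an iron-chelate column under conditions that retain unlabelled ones, for reasons not fully settled. Purity and ratios between samples still look normal.

Likewise, a light-driven ion pump can give little or no current in frog egg cells when a fluorescent protein is joined directly to its end. The tag possibly obstructs the pump or impairs its delivery to the surface. In each case, a change caused by the label is easily overlooked.

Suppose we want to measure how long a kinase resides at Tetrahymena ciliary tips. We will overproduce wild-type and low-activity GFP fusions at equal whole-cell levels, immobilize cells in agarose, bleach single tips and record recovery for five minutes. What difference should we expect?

Here too, a labelled molecule substitutes for the native one, and attachments can change what holds a molecule in place. Equal expression offers the same false comfort as normal ratios, because it says nothing about concentration within a tip. Our error would run toward retention, probably through GFP self-association. The mutant may form a bright pool, and we suspect that it could recover slowly, suggesting an anchor that the native kinase lacks.

A tag can cause accumulation in the mutant alone, so the wild-type fusion is an insufficient control. Before bleaching:

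1. Rebuild both alleles with an unrelated monomeric tag, leaving promoter, linker and position unchanged.
2. Verify wild-type activity and comparable expression.
3. Measure background-subtracted tip-to-shaft ratios for all four. Values near one mean no enrichment.
4. Interpret residence times only for a pool found with both tags.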